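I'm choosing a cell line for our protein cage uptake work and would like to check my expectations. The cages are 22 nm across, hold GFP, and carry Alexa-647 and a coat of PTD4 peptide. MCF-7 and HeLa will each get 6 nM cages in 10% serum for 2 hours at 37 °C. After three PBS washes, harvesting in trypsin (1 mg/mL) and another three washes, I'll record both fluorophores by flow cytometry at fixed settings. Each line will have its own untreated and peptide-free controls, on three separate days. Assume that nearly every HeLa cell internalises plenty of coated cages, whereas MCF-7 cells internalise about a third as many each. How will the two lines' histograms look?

Let's draw a logarithmic fluorescence axis and put each line's untreated peak on the left. Each treated cell contributes its own autofluorescence plus the signal from whatever cages it carries, so we need to ask whether that added signal tracks uptake.

A cationic peptide like PTD4 can hold cages on the cell surface, and the cytometer would count those too. The peptide-free control won't reveal this, because the sticking depends on the peptide. To erase a threefold difference, though, the surviving surface signal would have to rival or exceed the internal signal. We have two hours of uptake, six washes and trypsin, which cuts both exposed basic peptides and the surface proteins that anchor them. With plenty of cages inside, the residue should be a minor addition.

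We should also ask whether both colours will show the difference equally. GFP competes with more autofluorescence and dims in acidic endosomes, whereas Alexa-647 is bright, insensitive to that pH range and read against little background. If HeLa's added green signal were, purely for illustration, three times background, its peak would sit at four times background and MCF-7's at twice background. That compresses the separation without changing the order.

So we expect one broad peak per line, with both shifted to the right. In Alexa-647, nearly the whole HeLa population should clear its untreated control. MCF-7 should also move as a population, with a background-subtracted median about a third of HeLa's, roughly half a decade lower. We have no reason to expect one third bright cells and two thirds negative cells. GFP should show the same order with smaller shifts and more overlap between MCF-7 and its control, while peptide-free cages should stay nearer baseline. Compare background-subtracted medians, since percent positive may approach 100% in both lines, and choose HeLa if you want the larger signal window.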